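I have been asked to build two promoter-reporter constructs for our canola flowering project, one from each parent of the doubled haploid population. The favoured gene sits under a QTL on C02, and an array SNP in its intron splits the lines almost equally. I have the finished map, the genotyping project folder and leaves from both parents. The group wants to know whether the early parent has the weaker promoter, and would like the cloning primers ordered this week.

Two constructs require two C02 promoters. Do I know that both exist? The intron SNP cannot tell me. If one parent carries a second A02 segment in place of this C02 stretch, the probe might report the A base as an allele, with perfectly even segregation. I could spend weeks on a failing PCR, then relax the conditions and clone the A promoter under the wrong name.

So I will first open the calls from before the missing-data filter and arrange them by position. I am looking for a run of blanks shared by one parent and the same half of its progeny, even if my SNP works in the middle of it.

Next I will sequence a product from each parent, using primers common to A02 and C02 that span known differences. If both traces show double peaks there and the neighbours look normal, cloning can proceed. If one shows only A bases, I will check long-read depth and recast the project around copy dosage. I don't know how often markers mislead this way, but checking takes only days.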